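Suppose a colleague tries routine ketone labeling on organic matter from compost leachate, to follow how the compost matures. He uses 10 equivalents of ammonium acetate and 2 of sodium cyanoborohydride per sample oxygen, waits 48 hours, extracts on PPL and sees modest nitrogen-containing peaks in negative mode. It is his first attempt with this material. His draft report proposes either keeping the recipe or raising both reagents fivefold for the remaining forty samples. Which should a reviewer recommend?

One modest signal cannot justify the increase. In Suwannee River organic matter, that same increase can roughly halve the signal recovered after extraction, for reasons still unknown. Compost leachate might share the problem or might truly be underdosed, so he should find out once before committing forty samples.

He should run a pooled leachate sample for 48 hours in duplicate at 0/0, 2/0.4, 10/2 and 50/10 equivalents, with an additional 10/2 pair brought up to 50/10 immediately before workup. Acidification belongs in a fume hood because it can release hydrogen cyanide. He should record the pH before extraction, then compare both nitrogen-containing signal and extracted nitrogen per carbon.

A drop in both the high-dose and topped-up pairs would point toward the workup or detection, and he should try adjusting the pH or desalting before retesting. A drop in the high-dose pair alone means staying near 10/2 and reacting longer if needed. If the high dose does as well or better, he should take the lowest dose that reaches the maximum. The reviewer should recommend keeping 10/2 until that comparison is done.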